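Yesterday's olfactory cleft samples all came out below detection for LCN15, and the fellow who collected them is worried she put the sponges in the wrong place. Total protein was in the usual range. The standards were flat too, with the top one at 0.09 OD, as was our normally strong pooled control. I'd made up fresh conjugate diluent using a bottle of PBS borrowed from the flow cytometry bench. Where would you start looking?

Start with the borrowed PBS. Flow buffers often contain sodium azide, which inhibits HRP. With the standards and pooled control flat too, the assay failed, so tell the fellow this says nothing about her placement.

1. Check the label or ask the owner about azide.
2. Dilute conjugate in the suspect diluent and in azide-free diluent, then add a little of each to TMB. Blue only in the clean one confirms it.
3. If neither turns blue, try fresh conjugate and TMB. If both do, look for an omitted or wrong detection antibody, then a coating problem.

Remake the diluent and working conjugate, and run one strip of standards and pooled control before thawing more samples. Record yesterday's results as an invalid run rather than below detection.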